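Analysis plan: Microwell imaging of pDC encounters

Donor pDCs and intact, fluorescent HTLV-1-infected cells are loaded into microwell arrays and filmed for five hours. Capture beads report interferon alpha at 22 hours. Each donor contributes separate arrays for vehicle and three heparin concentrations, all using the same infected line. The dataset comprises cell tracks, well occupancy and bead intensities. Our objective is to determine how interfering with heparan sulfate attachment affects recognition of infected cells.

We predict that heparin will increase contact and secretion. Although it competes for attachment of free virus, these cells carry virions within a matrix that may shield them and that heparin may bridge to pDCs. A one-sided inhibition test would miss this outcome. Because prior support is sparse, tests will be two-sided and no effect size will be assumed.

Analysis will be restricted to wells holding one cell of each type, which fixes the input ratio. We will calculate the fraction containing a visually confirmed pair at 4–5 hours, and the mean background-corrected bead signal. Each endpoint will be compared with the same donor's vehicle array at every dose.

Additional arrays will receive the envelope's receptor-binding domain as an inhibition control, or pDCs and TLR7 agonist with and without heparin. Increases in both endpoints with unaltered agonist responses will be reported as supporting adhesion, without proving bridging.

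Transmission will be assessed independently in reporter T cells. We anticipate no detectable change and will report its confidence interval.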